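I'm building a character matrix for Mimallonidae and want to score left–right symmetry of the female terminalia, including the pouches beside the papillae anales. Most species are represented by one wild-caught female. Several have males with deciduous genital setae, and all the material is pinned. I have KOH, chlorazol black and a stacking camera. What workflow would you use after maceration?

The look of your character may depend on contents that nothing fastens in place. A procedure aimed at clearing the view can also clear away evidence, and the result then passes for the natural state. Ancient DNA workers meet this when enzymes meant to destroy library by-products also erase some of the damage that shows a sample is old, with yields looking normal throughout.

Your vulnerable material is loose setae, apparently acquired from males, which can fill those pouches. Simply extending the segments can force most of them out, though nobody knows how commonly. You could miss them altogether, or empty one side and code a symmetrical pair as unequal.

Transfer each abdomen gently to water or dilute ethanol. Before brushing, squeezing or flushing, make publishable dorsal and ventral stacks of the retracted terminalia, noting the fullness on the animal's left and right. Extend slowly with rearward brush strokes, catch each side's contents in its own microvial, and photograph again. Compare the setae with the male's deciduous ones and the female's own. Score symmetry from the pouch walls, and record the contents separately using both sets of images.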